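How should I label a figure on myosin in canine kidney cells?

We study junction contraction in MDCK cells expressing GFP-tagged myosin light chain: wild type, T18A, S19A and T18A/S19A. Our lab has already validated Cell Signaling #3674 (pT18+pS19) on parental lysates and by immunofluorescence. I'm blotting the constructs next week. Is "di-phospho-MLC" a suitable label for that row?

Label the row with the antibody's name, because a band there need not mean two phosphates. S19A carrying only pT18 is also picked up on immunoblots, making the likely result wild type positive, T18A negative, S19A positive and T18A/S19A negative. Both of your earlier validations can miss this.

Before writing the legend, resolve the four constructs on Phos-tag gels and probe with #3674 and for total MLC. Any S19A signal should match mono-phosphorylated GFP-tagged wild type. The prediction rests on porcine aortic cells, so this also tests whether it holds in yours.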